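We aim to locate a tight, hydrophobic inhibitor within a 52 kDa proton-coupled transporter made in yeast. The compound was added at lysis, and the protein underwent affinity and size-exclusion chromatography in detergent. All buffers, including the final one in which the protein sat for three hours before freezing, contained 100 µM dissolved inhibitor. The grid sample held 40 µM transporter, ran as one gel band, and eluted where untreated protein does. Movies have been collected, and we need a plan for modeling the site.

Rationale. A tight inhibitor can be missing from a structure when it is supplied only during extraction and the later buffers lack it. Here the purified transporter spent hours with excess compound and was frozen in that solution. There was no drug-free stage, so we will process the existing movies normally, without another dosing step.

Step 1. We will correct beam-induced motion, estimate the contrast transfer function, and discard micrographs with poor ice or poor fits.

Step 2. We will pick particles, clean them by two-dimensional classification, and generate initial maps without a reference. Alignment deserves the most effort, because a protein this small offers little signal outside its micelle.

Step 3. We will separate conformations by three-dimensional classification, refine the best classes, and estimate resolution from independent half maps. Local resolution at the pocket will determine how much detail we interpret.

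Step 4. We will build the protein first, assigning its conformation from the helices and gates. The single band and unchanged elution give us no extra species to investigate.

Step 5. We will fit the inhibitor into the remaining pocket density using suitable geometric restraints. Alternative orientations, lipid, and detergent will be considered as competing explanations.

Step 6. We will refine the model, inspect clashes and contacts, and confirm that the ligand feature appears in both half maps. Laboratories have had mixed results with inhibitor binding in detergent, so the analyst should verify this density directly, as for any ligand structure.

Reporting. If the density distinguishes one pose, we will report it with its contacting residues. If it only locates the compound, we will report the site and leave the orientation unresolved.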